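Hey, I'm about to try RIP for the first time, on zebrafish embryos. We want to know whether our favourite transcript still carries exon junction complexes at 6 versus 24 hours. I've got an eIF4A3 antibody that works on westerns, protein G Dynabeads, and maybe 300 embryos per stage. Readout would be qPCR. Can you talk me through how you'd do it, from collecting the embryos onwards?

I'd do native RIP, since EJCs hold RNA tightly. Pilot it on spare embryos first, because western antibodies don't always IP.

- Split each stage into three replicates of 100, ideally separate clutches. Dechorionate with pronase, deyolk gently in cold buffer, and snap-freeze.
- Homogenise each in 500 µl of cold 20 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 1 mM EDTA, with RNase and protease inhibitors. Add 100 µg/ml cycloheximide, since ribosomes remove EJCs.
- Sonicate briefly to release nuclear complexes, spin at 15,000 g for ten minutes, and save 10% as input.
- Divide between anti-eIF4A3 and matched IgG, each 3 to 5 µg on 25 µl beads, and rotate for two hours at 4°C.
- Wash five times with 300 mM NaCl in the buffer, changing tubes for the last. Keep a tenth for a western.
- Extract with TRIzol and glycogen, treat with DNase, and reverse transcribe with random hexamers, including minus-RT controls.

Use junction-spanning primers and compare percent input, normalised to a spliced control transcript. An intronless histone mRNA makes a good negative. Remember that lower enrichment can simply mean more translation.

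In mild buffer, eIF4A3 can also recover RNA in spliceosomes without a deposited EJC. If that's a concern, try 1% Empigen BB during binding and washes, which removes this association but spares clamped EJCs in human splicing extracts. Embryo lysate and your antibody may behave differently, so check in the pilot that the spliced control still comes down.

Six-hour embryos have far fewer cells, so pool more if Cts exceed about 32. If the antibody won't IP, try another or inject FLAG-eIF4A3 mRNA, checking expression at both stages.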